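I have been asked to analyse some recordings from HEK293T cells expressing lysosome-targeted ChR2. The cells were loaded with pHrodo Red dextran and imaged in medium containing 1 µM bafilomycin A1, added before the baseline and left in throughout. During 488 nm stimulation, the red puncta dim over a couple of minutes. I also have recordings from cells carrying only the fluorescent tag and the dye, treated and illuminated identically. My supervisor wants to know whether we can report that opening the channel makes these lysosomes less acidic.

Traces like these arise because pHrodo dextran collects in lysosomes and fluoresces more strongly in acid. Blue light opens ChR2, which conducts protons and other cations. If protons leave and are not replaced, pH rises and the dye dims.

When would I distrust that reasoning? It fails when V-ATPase is running. In untreated HEK293T cells, lysosomal ChR2 actually acidifies the lumen, possibly because cation efflux relieves the voltage opposing the pump, although that explanation is unproven. To raise pH in such cells, I would use the chloride pump NpHR3.0 with 594 nm light.

These cells, however, were in bafilomycin throughout. The pump is blocked, so it cannot outweigh the leak. Alkalinisation is the expected result, and I can analyse the recordings in the ordinary way.

1. I will outline the labelled lysosomes in each cell and check that they stay in focus, since drift can also dim puncta.
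2. I will subtract the background from every frame to obtain F, then average the prestimulation frames to obtain F0.
3. I will plot F/F0 against time and mark the onset of blue light.
4. I will process the tag-only cells identically. They account for bleaching and for the gradual loss of acidity caused by the drug itself.
5. I will compare the two groups over the same interval, averaging cells within each independent experiment first.

If the ChR2 traces fall beyond the controls once the light comes on, I will report that ChR2 activation alkalinises lysosomes in the presence of bafilomycin. That condition belongs in both the sentence and the figure legend. I will give the change as relative fluorescence, because pH units would require a calibration. Nothing here calls for a different opsin or a redesigned experiment, so I can start on the outlines this afternoon.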